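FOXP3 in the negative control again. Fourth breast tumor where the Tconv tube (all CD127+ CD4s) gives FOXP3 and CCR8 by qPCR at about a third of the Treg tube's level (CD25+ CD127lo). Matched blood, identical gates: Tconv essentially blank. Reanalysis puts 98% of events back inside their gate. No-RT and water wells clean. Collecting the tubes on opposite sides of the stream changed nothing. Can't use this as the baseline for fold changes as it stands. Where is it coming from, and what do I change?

Most likely there are real Tregs inside my Tconv gate. "All CD127+" puts no limit on CD25, and while that works in blood, activated tumor Tregs can be CD127+ or smear across the boundary. The 98% reanalysis only says I sorted what I drew. Activated Tconv can make some FOXP3, so that's my second suspect, but CCR8 tracking at the same ratio points to Tregs. Treg/Tconv doublets are a distant third, covered by tighter singlet gates and EDTA in the buffer.

First I'll reopen the four sort files and plot CD25 against CD127 within the Tconv gate, looking for a CD25-high group that blood lacks. At equal expression per cell, it would take about a third of the tube to explain the signal, so it should be obvious.

On the next tumor I'll sort three populations: CD25+ CD127lo, CD25+ CD127+, and CD25-negative CD127+ as the new baseline. I'll set CD25 with a tumor FMO, leave a gap between gates, and add CD39 and CCR8 to the panel. Equal numbers, say 2,000 cells each, go straight into lysis buffer. I won't gate on CCR8, since it's one of my readouts.

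A spare aliquot gets intracellular FOXP3, Helios and CTLA-4. A distinct FOXP3-high, Helios+, CCR8+ group among the CD25+ CD127+ cells means Tregs, while a dim FOXP3 smear suggests activation. If that's ambiguous, TSDR methylation should settle it, allowing for the inactive X capping demethylation near 50% in women.

If the CD25-negative tube still shows signal, I'll exclude CD39-high cells too, and check whether the digest is stripping CD25 by running blood cells through the same enzymes. The tighter gate also drops some activated Tconv, so I'll label the baseline accordingly.

The four existing Tconv samples can't serve as denominators, since they cap the apparent enrichment at about threefold. Their Treg tubes are still usable, normalized to reference genes and compared with matched blood, labeled as a cross-tissue comparison.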